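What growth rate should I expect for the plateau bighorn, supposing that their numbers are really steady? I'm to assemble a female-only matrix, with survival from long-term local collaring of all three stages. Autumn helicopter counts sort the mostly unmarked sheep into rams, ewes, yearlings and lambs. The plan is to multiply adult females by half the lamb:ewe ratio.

Borrowed survival rates would be the first suspect in most models, but ours come from this herd.

What bothers me is carrying a rate between two definitions of a group, one by looks and one by age. If the first is roomier, the rate is spread too thin for the second.

Our observers' ewes probably include yearlings of both sexes, in proportions that change each flight, despite the yearling column. So I expect something below one, perhaps near 0.97 if a fifth of those ewes are yearlings. I can't know the fraction, and could end up reporting a decline that isn't there.

I'll put all yearlings into the denominator deliberately, making R lambs over ewes plus yearlings. Female lambs then become 0.5 × R × (A + 2Y), for adult and yearling females at the lambs' census. With equal yearling sexes, counting those nonbreeding females twice puts back the males and cancels the dilution.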